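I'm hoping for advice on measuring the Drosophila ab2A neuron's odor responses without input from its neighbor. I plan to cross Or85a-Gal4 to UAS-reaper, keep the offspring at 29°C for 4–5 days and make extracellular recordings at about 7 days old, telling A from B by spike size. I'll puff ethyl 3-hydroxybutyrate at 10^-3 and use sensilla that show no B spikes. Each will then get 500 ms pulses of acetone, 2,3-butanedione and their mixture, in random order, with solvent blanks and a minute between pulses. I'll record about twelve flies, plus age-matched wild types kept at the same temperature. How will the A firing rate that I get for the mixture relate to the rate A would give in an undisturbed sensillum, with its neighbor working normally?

I first ask what removing B takes away. The two neurons inhibit each other electrically, but B suppresses A appreciably only when B is strongly driven. Acetone and 2,3-butanedione mainly excite A, through Or59b, and are weak stimuli for Or85a. At moderate doses, an intact B would therefore be fairly quiet, leaving little inhibition to remove.

Could reaper or the warmth change A itself? Reaper acts within the cells expressing it, and A keeps its own receptor and support cells. Losing B could alter the sensillum's electrical properties and spike size, but I would expect only a small effect on rate. The wild types share the temperature history.

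I also wonder about the screening puff, since ethyl 3-hydroxybutyrate could weakly excite and adapt A. That should fade within about a minute, so I would allow the same gap before testing and give wild types the same puff.

I expect the mixture rate to be about the same as in an undisturbed sensillum, or at most slightly higher. The wild-type recordings check this directly: if the mixture is concentrated enough to drive B strongly there, the ablated preparation would overestimate A's normal rate.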